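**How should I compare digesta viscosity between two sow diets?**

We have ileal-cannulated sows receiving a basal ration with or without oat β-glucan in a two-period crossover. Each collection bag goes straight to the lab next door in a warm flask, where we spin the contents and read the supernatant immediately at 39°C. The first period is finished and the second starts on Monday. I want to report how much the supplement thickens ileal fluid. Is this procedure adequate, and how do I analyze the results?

**Best answer**

Most people would spin the digesta, read the supernatant and compare diets directly, and in your case that is correct.

The thing I check with β-glucan is sample history. After freezing and thawing, its effect on viscosity can all but vanish, probably because the polymer clumps and fails to redissolve. With freezer samples I would take readings both with and without a 10-minute treatment at 80°C, heating the controls as well because they also thicken. Your bags go directly from sow to bench, so that problem cannot have arisen. Heating would only make the readings less representative of the animal.

Carry on as follows:

1. Collect at the same times after feeding as you did in the first period, and keep the delay before measurement short and consistent.
2. Mix each sample and centrifuge it with your existing settings. A spin of 12,000 × g for 10 minutes is suitable, but do not switch halfway through.
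3. Read the supernatant at 39°C, keeping the shear rate identical throughout. Solutions of β-glucan can thin as shear increases, so readings at different rates may not be comparable.
4. Confirm that every reading lies within the working range of your instrument.
5. Take natural logs and average them to give one value per sow per period. Fit diet and period as fixed effects, with sow as a random effect.
6. Exponentiate the diet coefficient and its confidence limits to obtain the ratio of supplemented to basal viscosity.

In your methods, give the time to measurement, spin settings, temperature and shear rate. Call the outcome supernatant viscosity, because centrifuging removes any contribution from insoluble particles. If the diets turn out similar, report that with its confidence interval, just as you would a difference.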